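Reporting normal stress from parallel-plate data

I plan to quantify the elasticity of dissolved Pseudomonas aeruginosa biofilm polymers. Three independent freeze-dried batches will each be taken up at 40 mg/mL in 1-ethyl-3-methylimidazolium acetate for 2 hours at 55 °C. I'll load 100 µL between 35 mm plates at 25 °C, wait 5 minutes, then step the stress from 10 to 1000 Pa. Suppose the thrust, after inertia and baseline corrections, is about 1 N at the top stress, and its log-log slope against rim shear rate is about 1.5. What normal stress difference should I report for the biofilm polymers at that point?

Between parallel plates, the shear rate rises from zero at the centre to a maximum at the rim, so the thrust sums contributions from a range of rates. The log-log slope lets you recover the rim value. The quantity obtained is the first normal stress difference minus the second:

N1 − N2 = [F/(πR²)] × (2 + d ln F/d ln γ̇), where γ̇ is the rim shear rate.

Before assigning this to the polymers, consider whether the ionic liquid could supply the force. Its viscosity at 25 °C is roughly 0.1 to 0.2 Pa·s, so even the neat solvent would reach only about 10⁴ per second at 1000 Pa, and your solution will shear more slowly. It consists of small ions that rearrange in roughly nanoseconds. The product of relaxation time and shear rate is therefore of order 10⁻⁵, and the elastic normal stress is about that fraction of the shear stress, or hundredths of a pascal. Your thrust corresponds to kilopascals, so even a hundredfold error in this estimate would leave the solvent's elasticity negligible. With inertia and baseline already corrected, the force can be attributed to the dissolved biofilm material.

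For a radius of 0.0175 m, the plate area is 9.62 × 10⁻⁴ m², and 1 N divided by that area is about 1040 Pa. The slope factor is 2 + 1.5 = 3.5, giving about 3640 Pa. Calculate this separately for each batch to obtain the spread. Since N2 is usually small and negative in polymer solutions, the result also approximates N1, provided you state that assumption.

For the 40 mg/mL solution at 25 °C and the 1000 Pa step, report N1 − N2 ≈ 3.6 kPa at the rim shear rate.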